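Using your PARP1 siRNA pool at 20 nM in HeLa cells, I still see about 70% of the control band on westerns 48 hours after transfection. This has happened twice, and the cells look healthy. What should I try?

Try harvesting at 72 and 96 hours. PARP1 is abundant and long-lived, so 48 hours is often too early.

In the same experiment, measure PARP1 mRNA by qPCR at 24 to 48 hours, alongside nontargeting and validated positive control siRNAs. If the mRNA is down by 80% or so, you just need more time, possibly with a second transfection at 48 hours.

If the positive control also fails, improve delivery. Reverse transfect with an siRNA lipid such as RNAiMAX, form complexes without serum, and aim for 30 to 50% confluence. If only PARP1 mRNA stays high, try a fresh aliquot or independent siRNAs, and send technical support the lot number and results.

Load 25%, 50% and 100% control lysate too, since a saturated band can hide good knockdown.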